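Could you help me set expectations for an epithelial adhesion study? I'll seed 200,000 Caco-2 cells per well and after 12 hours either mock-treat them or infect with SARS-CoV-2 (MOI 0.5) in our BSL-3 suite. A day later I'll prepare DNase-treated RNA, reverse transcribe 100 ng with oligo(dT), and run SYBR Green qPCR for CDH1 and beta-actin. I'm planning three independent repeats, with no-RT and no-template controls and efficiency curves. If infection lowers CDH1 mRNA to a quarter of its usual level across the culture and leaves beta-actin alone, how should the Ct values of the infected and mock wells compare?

In an efficient qPCR, the product doubles each cycle, so every halving of the starting template delays the threshold crossing by one cycle. Because you reverse transcribe the same 100 ng from each well, Ct mainly reflects a transcript's share of the RNA, and beta-actin corrects for small differences in loading and cDNA yield.

That relationship holds as long as the target stays well above the detection limit. Some cancer lines have largely silenced E-cadherin, which would leave little room to measure a fall, but Caco-2 is a strongly epithelial line that forms adherens junctions and expresses CDH1 abundantly, even before it differentiates. As a rough estimate, I would expect mock CDH1 values in the low to mid twenties, depending on cDNA dilution and primers. You would need a baseline well into the thirties before a fourfold drop became hard to quantify, so there is ample room.

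CDH1 should therefore come up about two cycles later in infected wells than in mock wells, while beta-actin stays at about the same Ct. For illustration, if mock wells give 23 for CDH1 and 17 for beta-actin, infected wells should give about 25 and 17. The ΔCt rises from 6 to 8, so ΔΔCt is +2 and relative expression is 2^(−2), or 0.25. Since your fourfold reduction is already an average across the culture, it needs no adjustment for the fraction of cells infected.

If your standard curve shows 90% efficiency, the expected shift becomes about 2.2 cycles, and you can use the measured efficiencies in the calculation. The no-RT and no-template controls should be blank or many cycles later than the samples. Technical replicates usually agree within roughly 0.2 to 0.3 cycles, so run your statistics on the ΔCt values from the three independent repeats and expect a two-cycle shift to be readily visible.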